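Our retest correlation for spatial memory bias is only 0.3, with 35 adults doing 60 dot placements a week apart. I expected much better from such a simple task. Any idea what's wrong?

Quite possibly nothing is wrong with the task. My best bet is that people differ little in their bias relative to the noise in a 60-trial estimate, so a strong group effect gives a weak retest correlation. With 35 people, your 0.3 also has a 95% interval of roughly zero to 0.6.

The quickest check is split-half reliability within each session, averaged over many random splits and Spearman-Brown corrected. If that is also around 0.3, trial noise is the problem. You would need about 330 trials to reach 0.7, though you can save some by placing targets where the bias is largest. Score signed error along the predicted bias direction, since fitting prototype positions and weights for each person is unstable with so few trials.

If split-half reliability is 0.7 or better, something changed between visits. Look first at whether people got different random targets, which changes the expected bias, then at screen, viewing distance and strategy. Use one fixed target set in shuffled order, with about 15 practice trials. Also inspect the scatterplot, as a couple of people with wild clicks can wreck a correlation.

For the existing data, a trial-level hierarchical model with correlated session effects will estimate the correlation allowing for trial noise, albeit imprecisely. If people really barely differ, the task can still serve well for comparing conditions.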